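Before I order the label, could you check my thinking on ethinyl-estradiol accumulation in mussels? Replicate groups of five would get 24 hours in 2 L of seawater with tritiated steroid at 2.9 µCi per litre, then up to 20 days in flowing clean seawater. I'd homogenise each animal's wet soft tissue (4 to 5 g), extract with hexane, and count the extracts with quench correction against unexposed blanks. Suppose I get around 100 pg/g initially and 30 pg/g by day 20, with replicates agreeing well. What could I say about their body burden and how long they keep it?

Each vessel starts with 5.8 µCi. At an illustrative 50 Ci/mmol, that is roughly 35 ng of steroid, and 100 pg/g in five mussels accounts for about 2 ng. The remainder could be in the water, on shells and vessel walls, or still in the tissue after extraction. These counts cannot distinguish those fates.

Inside the mussel, the chemical form matters. Estradiol is largely converted to fatty acid esters, which dissolve readily in hexane. In ethinyl-estradiol, the ethinyl group hinders esterification at the 17-hydroxyl, so much more should remain free, with some possibly becoming polar conjugates. The free steroid has two hydroxyl groups and dissolves poorly in hexane, despite its high octanol-water partition coefficient. Hexane also penetrates wet homogenate badly. Much of the free steroid, and essentially all the conjugates, would therefore be discarded with the residue. The loss could easily be severalfold. Quench correction and blanks cannot reveal it, and replicates would agree because they share it.

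A constant recovery would at least preserve the shape of the decline, but recovery is unlikely to stay constant. Free steroid should clear faster during depuration, while any small esterified pool should persist and be preferentially extracted. The initial sample would then be underestimated more than the final one, making retention look longer than it is.

The figures would thus describe only hexane-extractable radioactivity, expressed as steroid equivalents. They would be lower limits on body burden, and neither 30% retention nor the implied half-life of about 12 days could be assigned to the whole animal. The true initial burden is probably considerably higher and its early clearance faster. Before the main run, switch to repeated ethyl acetate extraction, which recovers free steroid and esters well, and count the aqueous phase and solubilised residue too. Check the total against solubilised whole homogenate from exposed animals at both early and late times.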